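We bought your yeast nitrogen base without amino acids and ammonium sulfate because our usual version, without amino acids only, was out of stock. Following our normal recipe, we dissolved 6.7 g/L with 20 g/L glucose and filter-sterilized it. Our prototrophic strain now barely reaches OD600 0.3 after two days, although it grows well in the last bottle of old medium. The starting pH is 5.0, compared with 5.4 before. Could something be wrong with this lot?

The lot is very likely fine, but your medium is missing its nitrogen source. Your usual product supplies 5 g of ammonium sulfate in every 6.7 g, whereas this version contains only the vitamins, salts and trace elements and is used at 1.7 g/L. At 6.7 g/L, you have about four times the normal amount of those components and essentially no usable nitrogen. The slight growth probably came from reserves and carryover in the inoculum. The extra salts would also explain the lower pH, and 5.0 is fine for yeast.

For one litre, dissolve the following and filter-sterilize as usual:

- Use 1.7 g of the new yeast nitrogen base.
- Add 5 g of ammonium sulfate.
- Add 20 g of glucose.

This matches your old medium, and your prototroph needs no amino acids. For a 10× stock, use 17 g of base and 50 g of ammonium sulfate per litre, and store it filtered at 4 °C in the dark. If you have no ammonium sulfate, 4 g/L ammonium chloride supplies about the same nitrogen.

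To confirm the cause, add sterile ammonium sulfate to 5 g/L to a portion of the stalled culture, which should grow substantially by the next day. Your remaining medium can be rescued the same way for routine growth, but remake it for experiments you want to compare with earlier ones. Start those from a fresh preculture, since nitrogen-starved cells may lag, and write the new recipe on the container so that nobody weighs out 6.7 g from habit.

If the corrected recipe still grows poorly beside your old medium with the same inoculum, send us the lot number and both sets of OD readings so we can investigate.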